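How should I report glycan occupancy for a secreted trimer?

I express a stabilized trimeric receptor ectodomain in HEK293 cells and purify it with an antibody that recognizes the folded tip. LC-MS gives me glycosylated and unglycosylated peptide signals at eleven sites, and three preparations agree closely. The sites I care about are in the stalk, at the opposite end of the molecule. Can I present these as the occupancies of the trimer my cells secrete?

Best answer: So far, they describe only the fraction your antibody captured. A conformation-dependent antibody selects whole molecules, so it can inflate occupancy even in the stalk, by around 20 percentage points or more. Stabilization doesn't exclude this, and all three preparations would share the bias.

Make a His-tagged version and split the harvests from at least two independent productions. Purify one portion with your antibody. Put the other over nickel resin, then use size exclusion to remove monomers and dimers. Check the trimer peak on a native gel, although correct size doesn't prove correct folding.

Analyze both portions identically, calculating occupancy as glycosylated signal / (glycosylated + unglycosylated signal). Compare each site's difference between routes with its variation between productions, since an average would bury a few affected sites. Report the tag-purified values for secreted trimer, and label both routes.

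Evidence for this bias is narrow, and its size and direction may differ for your protein, so don't subtract a fixed amount. Until you have the comparison, say that vacancy across all secreted trimer may be substantially higher.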